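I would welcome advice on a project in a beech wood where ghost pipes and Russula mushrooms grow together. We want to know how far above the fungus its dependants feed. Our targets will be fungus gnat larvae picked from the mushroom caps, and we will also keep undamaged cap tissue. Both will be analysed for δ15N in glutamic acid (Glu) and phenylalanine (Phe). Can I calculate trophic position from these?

Yes, the standard calculation suits this job. It misleads for plants that live on fungi, such as ghost pipes, where both amino acids are enriched over neighbouring autotrophs and the subtraction removes the signal. Your targets are animals. In them, Glu rises with each feeding step while Phe changes little, which is what the equation assumes.

1. Let the larvae empty their guts, then rinse and dry them.
2. Pair each larval sample with larva-free tissue from its own mushroom, and replicate across mushrooms.
3. Calculate D = δ15N(Glu) − δ15N(Phe) for every sample.
4. Calculate steps above the fungus as (D of larvae − D of mushroom)/7.6, using the conventional 7.6‰ per step. Add the position you assign to the fungus if you want an absolute trophic position.

The baseline matters most, so use your measured caps in place of a constant derived from leaves. Larvae eating only mushroom should fall about one step above it. Carry the analytical and baseline uncertainty through, and report trophic position as usual.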